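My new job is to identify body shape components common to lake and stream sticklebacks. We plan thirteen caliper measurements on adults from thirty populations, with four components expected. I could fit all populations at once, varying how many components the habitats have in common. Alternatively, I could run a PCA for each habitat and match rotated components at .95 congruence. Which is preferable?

Matching is easier to explain, but it asks two noisy reconstructions to agree almost perfectly. Nothing ties such reconstructions together: each follows its own sampling error and may settle on its own mixture of shared and private axes. I suspect that a body depth component identical in both habitats could land near .89, and I'd credit habitat with reshaping it.

The joint fit wins, because even maximal congruence rotation often leaves truly shared components short of .95. After standardizing within populations, I'll start with identical loadings on all four components and free them one at a time, refitting at each step. Whatever remains constrained once explained variance levels off is my shared set. As I don't know how well this performs on fish measurements, I'll also check that it recovers a known split in simulated data resembling ours.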